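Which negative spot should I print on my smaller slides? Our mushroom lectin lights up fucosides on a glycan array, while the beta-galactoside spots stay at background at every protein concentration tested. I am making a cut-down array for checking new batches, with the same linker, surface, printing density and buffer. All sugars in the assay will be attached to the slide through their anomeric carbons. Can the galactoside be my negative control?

An array signal appears when labelled lectin holds on to an immobilised glycoside well enough to survive washing. A dark spot therefore tells you that the sugar, presented in that way, does not retain the protein under your conditions.

Trouble arises when someone extends that result to the dissolved sugar. A lectin may have a separate pocket that buries the anomeric hydroxyl, which tethering makes unavailable. A competition assay misses the pocket too, because its reporter sits elsewhere. Anyone wanting to use dissolved galactose as an inert control, for instance in a thermal shift assay, should first measure its binding directly in solution.

In your assay, however, every sugar is attached through its anomeric carbon. A pocket that requires free galactose would have nothing to bind. Your proposed control is the very material you have already tested, so yes, use it. Calorimetry would add nothing to this decision.

Proceed in the ordinary way:

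1. Print replicate spots of the fucoside, the galactoside and printing buffer alone, keeping the linker and density unchanged.
2. Block the slides and apply each new batch within the concentration range you have already examined. Run a batch you trust alongside it.
3. Wash and scan all slides with the same settings, keeping the positive spots below detector saturation.
4. Subtract local background and average the replicates.
5. Check that the galactoside stays close to the buffer spots, and compare the fucoside signal with that of the trusted batch. If the negative spots brighten, look for poor blocking, aggregated protein or carry-over during printing.

In your records, write that the lectin showed no detectable binding to the immobilised beta-galactoside under these conditions. That statement matches what you measured, and it is all your batch check requires.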